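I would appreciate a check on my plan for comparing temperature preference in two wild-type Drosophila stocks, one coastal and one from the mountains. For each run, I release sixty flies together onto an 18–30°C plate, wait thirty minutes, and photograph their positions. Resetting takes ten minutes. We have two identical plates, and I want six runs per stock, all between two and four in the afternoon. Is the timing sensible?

Yes, keep your thirty minutes. Long trials become a problem when flies are tested one at a time. A lone fly settles in about three minutes, so extra waiting mostly builds a queue and pushes later animals into hours when they prefer more warmth.

You release sixty together, however, and 20–30 minutes is the established duration for groups. Quick settling by isolated flies does not show that a crowd reaches its final distribution equally fast. You also have no queue to cure. At forty minutes per cycle, each plate completes three runs in your window, so twelve runs take two afternoons.

Go ahead as planned. Equilibrate both plates, keep lighting and humidity steady, and run the two stocks side by side, swapping plates between rounds. Use fresh flies each time and photograph them at thirty minutes. Convert their positions to temperatures, then calculate a mean or median for each run. Compare the stocks using those six values apiece, since flies sharing a plate are not independent replicates. Recheck the gradients whenever you reset.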